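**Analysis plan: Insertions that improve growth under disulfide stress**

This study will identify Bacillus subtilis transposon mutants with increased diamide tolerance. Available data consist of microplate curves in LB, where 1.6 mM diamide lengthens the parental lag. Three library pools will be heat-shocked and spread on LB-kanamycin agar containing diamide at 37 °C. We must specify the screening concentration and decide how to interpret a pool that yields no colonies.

A diamide concentration that only prolongs lag in liquid can abolish colony formation, probably because cultures deplete the compound while agar resupplies it to isolated cells. Blank plates at 1.6 mM would therefore not demonstrate an absence of tolerant mutants.

We will first test fresh plates at 0, 40, 80, 160, 240 and 320 µM under full screening conditions. Spacing is close because a twofold shift can produce either satellites or no growth. We will adopt the dose yielding discrete, satellite-free colonies at 40 hours. Growth confined to diamide-free controls will prompt a lower dose, without extended incubation.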